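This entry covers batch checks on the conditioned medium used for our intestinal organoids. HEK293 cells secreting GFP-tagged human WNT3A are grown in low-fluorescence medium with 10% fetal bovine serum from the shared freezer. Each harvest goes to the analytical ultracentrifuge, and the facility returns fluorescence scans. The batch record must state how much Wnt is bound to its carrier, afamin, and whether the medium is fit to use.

1. Find out whether the serum was heated at 56 °C. This impairs formation of the afamin complex, so expect a weak 7 S peak and mostly large assemblies, even from healthy cells.
2. Condition medium with unheated serum, the same lot heated beforehand, and heated serum plus purified afamin. Loss and rescue of the peak implicate the carrier. This check matters because the evidence comes mainly from mouse Wnt3a.
3. Spin at 42,000 rpm and 20 °C without detergent or concentration, since either can change assembly. Include medium from nonexpressing cells to identify albumin-associated background at 4.2 S.
4. Fit a c(s) distribution, correct to water at 20 °C, and compare area fractions near 7 S and from the 9.6 S peak upward. Heights mislead because broad, large species hold about half the signal even with intact afamin.
5. Measure reporter activity per background-subtracted GFP fluorescence before rejecting a batch. The large forms appear to stay active and can be dissociated by Wnt-binding proteins.
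6. Use unheated or supplemented serum whenever carrier-bound Wnt is required, because both supply working afamin.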